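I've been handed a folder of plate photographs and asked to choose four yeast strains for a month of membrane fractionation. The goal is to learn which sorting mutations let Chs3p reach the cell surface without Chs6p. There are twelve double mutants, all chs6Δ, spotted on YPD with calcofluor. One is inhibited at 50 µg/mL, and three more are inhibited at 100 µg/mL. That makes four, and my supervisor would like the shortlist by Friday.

A spot fades on calcofluor for one of two reasons: the wall has enough chitin for the dye to do harm, or the cell has other defects that leave it vulnerable. My photographs mix these together. At 100 µg/mL on YPD, a sorting mutant can fail with no added chitin, so three of my four may be wasted fractionations. Meanwhile, YPD can let a partial suppressor grow normally, so I can't dismiss the other eight.

I need to replate all twelve on neutral synthetic complete medium at about 50 µg/mL. Yeast is said to make more chitin there, which might be why small gains become visible.

I'll sterilize 6.7 g yeast nitrogen base, complete supplements, 20 g glucose and 20 g agar in 900 mL. When it's cooler, I'll mix in 100 mL sterile 0.7 M potassium phosphate, pH 7.0, before the dye, or the dye will come out of solution. I also need plates with no dye to recognize slow growers.

The evidence for this is slim and may not carry over to our background, so controls come first: wild type, chs6Δ, strongly restored chs6Δ apl2Δ, weakly restored chs6Δ apl6Δ, and chs6Δ apl1Δ for nonspecific effects. I want the least dye that exposes apl6Δ without hurting apl1Δ. Then I'll spot tenfold series at 30°C, look on days two and three, and keep whatever repeatedly does worse than chs6Δ only with dye.

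Those strains and any borderline ones get a chitin assay. I'll heat 35–50 mg of cells in 6% KOH (95°C, 90 minutes), wash, and digest with chitinase (pH 6.0, 37°C, 18 hours). Borate and dimethylaminobenzaldehyde give me a 570 nm reading against 0–2 mM N-acetylglucosamine. Multiplying mM by digest µL and dividing by cell mg gives nmol/mg, which I'll scale to wild type.

Only strains that exceed chs6Δ in independent runs earn a fractionation slot. On Friday I'll explain why the shortlist has to wait.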